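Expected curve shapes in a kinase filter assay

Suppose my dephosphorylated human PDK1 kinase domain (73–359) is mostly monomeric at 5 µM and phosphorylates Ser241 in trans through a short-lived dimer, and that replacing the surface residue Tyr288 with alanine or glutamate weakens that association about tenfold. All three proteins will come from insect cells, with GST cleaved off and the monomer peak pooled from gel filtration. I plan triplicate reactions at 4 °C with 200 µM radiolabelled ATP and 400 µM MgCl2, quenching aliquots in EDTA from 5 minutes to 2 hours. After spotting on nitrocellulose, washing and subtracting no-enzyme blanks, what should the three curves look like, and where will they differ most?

Wild type should rise fastest and bend towards a plateau of up to about one phosphate per molecule, while Y288A and Y288E climb slowly and close together. The fold difference will be greatest early, at roughly tenfold, and the absolute gap widest as wild type nears its plateau.

When the protein is mostly monomeric, the amount of dimer scales with the association constant, so tenfold weaker binding gives roughly tenfold slower initial labelling. A short lag may appear if phosphorylated PDK1 is the better catalyst. ATP is in 40-fold excess, so all three should eventually reach the same level. The cold slows them all, so wild type may not finish within two hours, but the order will hold.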